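In simulated Plasmodium vivax malaria cohorts genotyped at one locus, a model that infers hidden infection histories with constant relapse rate and detectability consistently underestimates blood-stage duration. It also underestimates time to relapse. Taking its estimates at face value makes infections look too brief and relapses, which arise from dormant liver parasites, too frequent.

The likely explanation is that the model splits long infections into short ones joined by relapses of the same genotype. Whether the fault lies in single-locus data or in this particular likelihood or sampler isn't established.

The affected model gives each genotype its own acquisition rate. All genotypes share relapse and liver-clearance rates and detectability, the chance of detection per sample. Durations follow a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k). Infection histories and parameters are sampled jointly by Markov chain Monte Carlo.

For P. falciparum, which does not relapse, the relapse-free version recovers simulated durations when detectability is good and k is not small, so report those estimates as usual. However, it runs short when detectability is low or durations vary widely (small k). In those cases, run the check below. Comparing observed prevalence or time to first positive sample between trial arms remains fine, because no duration is inferred.

Whether the bias extends to other models, other markers, multilocus data or other relapsing species isn't established, so check those too. Getting a similar estimate after dropping alternate visits or refitting without relapses does not rule out bias, because both fits could run short. Test against known values before interpreting a vivax duration or concluding that vivax clears faster than falciparum.

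Simulate a few cohorts with your own visit schedule, detectability and fitted shape, at your estimated duration and about three times it. Refit with unchanged priors, compare duration and time to relapse with their true values, and act on the result.

1. If both scenarios are recovered, report your estimates and credible intervals as usual.

2. If estimates come back short, start by reporting yours as probable lower bounds. This does not correct them, and the true means may lie well above the upper credible limits. If you need more than a bound, try multilocus genotyping with a model of parasite relatedness, and repeat the check.

3. If substantial errors run in both directions, report the quantity as poorly identified and claim no bound.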